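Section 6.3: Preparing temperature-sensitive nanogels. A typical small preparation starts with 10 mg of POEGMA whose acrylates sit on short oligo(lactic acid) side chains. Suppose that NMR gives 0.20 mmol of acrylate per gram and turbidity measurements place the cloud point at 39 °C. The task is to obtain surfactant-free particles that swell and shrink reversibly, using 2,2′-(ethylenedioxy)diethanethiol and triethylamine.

Combine the polymer, dithiol and amine in tetrahydrofuran (THF) before any of them touches water. They can then precipitate together, which is thought to enclose the reagents with the acrylates. Heating an entirely aqueous mixture can yield particles just as small, but with too little crosslinking to outlast cooling.

The sample contains 2.0 µmol of acrylate and so requires 1.0 µmol of dithiol. Dissolve it in 20 mL of THF, add about 180 µL of a 1 mg/mL dithiol solution in THF, and finish with catalytic triethylamine. Have 60 mL of deionized water waiting at 70 °C in a vented vessel inside a fume hood. Avoid saline, which enlarges the particles. Begin dropwise addition at once under vigorous stirring, then maintain the temperature for two hours. The THF takes roughly an hour to evaporate.

Judge the product by light scattering while hot, at 15 °C and after rewarming. Successful particles expand, remain detectable and contract again. The recipe rests on one lightly acrylated copolymer, so a batch that dissolves calls for remeasuring the acrylate content and varying the reagent loadings.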